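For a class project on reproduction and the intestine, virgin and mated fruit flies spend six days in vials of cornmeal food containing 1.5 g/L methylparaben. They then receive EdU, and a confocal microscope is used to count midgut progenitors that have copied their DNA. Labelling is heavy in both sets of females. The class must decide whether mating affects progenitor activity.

**Why might the counts mislead?** Even preserved food can turn slimy under virgins, probably because larvae are absent. Microbes then stimulate the control guts, masking a mating response.

**What should the class do?** Examine the food daily. If film forms, repeat with 3 g/L methylparaben, equal solvent and transfers at least every other day for both groups. The dose is a rule of thumb, so verify clean food, normal survival and normal laying.

**When is a null believable?** It requires clean vials, low virgin labelling and a confidence interval excluding a meaningful change.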